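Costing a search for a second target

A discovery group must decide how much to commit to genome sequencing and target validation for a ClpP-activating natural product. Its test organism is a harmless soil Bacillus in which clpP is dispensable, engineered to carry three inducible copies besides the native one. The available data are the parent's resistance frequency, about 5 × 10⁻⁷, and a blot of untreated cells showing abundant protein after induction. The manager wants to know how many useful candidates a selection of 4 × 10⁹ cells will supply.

Base the budget on the single-copy resistance frequency until a pilot justifies a lower one. Expected colonies equal cells plated times frequency, which here gives about 2,000. Few or none may be useful candidates, because nearly all could carry a mutation in just one clpP copy.

Multiplying four mutation frequencies would suggest that every survivor is novel. That calculation assumes that intact copies keep making working enzyme. ClpP subunits, however, assemble from a common pool, and commonplace missense variants with assembly defects can capture normal subunits in inactive rings. Even treating dominant alleles as a rare exception can leave the estimate about a hundredfold too low.

Funds should therefore be released in stages. The first stage repeats the blot on parent and engineered cells under all four combinations of inducer and drug, to estimate the contribution of each locus. The existing blot is inadequate because the drug can induce the native promoter far beyond the added copies. This stage also compares the strains' resistance frequencies, using independent cultures and 10⁷ to 10⁸ cells per plate.

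The second stage classifies survivors by minimal inhibitory concentration, using a wide range and inocula well below two million cells, the reciprocal of the frequency. High resistance provisionally indicates the most expressed copy, while intermediate resistance may indicate a lesser copy. Each locus, including its promoter, is sequenced separately in a sample from each class. The candidate yield is the sum, over classes, of projected colonies times the fraction with all copies intact. Only such isolates warrant genome sequencing.

The third stage verifies interference. Purified mutant protein is added to fixed wild type at onefold to fourfold amounts, with an unrelated protein as the control, and activity is measured. Differently tagged subunits reveal mixed complexes on native-gel immunoblots.

Support for this approach is limited and does not predict how mutations divide among loci, so class sizes must be measured. An unchanged pilot frequency argues for funding redesign before target validation.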